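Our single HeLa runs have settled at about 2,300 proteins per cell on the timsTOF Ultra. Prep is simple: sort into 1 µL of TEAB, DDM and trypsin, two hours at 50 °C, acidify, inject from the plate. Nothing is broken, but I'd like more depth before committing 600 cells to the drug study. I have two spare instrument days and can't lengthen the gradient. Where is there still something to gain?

With that prep, my best bet is the acquisition method, followed by chromatography. I'd spend the first day screening with 250 pg HeLa digest in triplicate and the second confirming on real cells.

- Compare 100, 150 and 200 ms accumulation and ramp times, with high sensitivity detection on. Longer ramps help weak precursors, but use fewer, wider diaPASEF windows to keep about six points per peak.
- Fit the windows to your precursor cloud with py_diAID, starting around m/z 400 to 1,000.
- If you run at 250 to 300 nL/min, try 100 to 150 nL/min, ideally on a 50 µm column. Ionization improves, but check that the extra loading time and gradient delay fit your schedule.
- Acquire three to five runs of 10 to 20 cells for a DIA-NN library or a joint Spectronaut search. Include treated cells, and search blanks alongside to check for false transfers.
- Try adding 1 mM fresh DTT to recover cysteine peptides, and Lys-C at half your trypsin amount to reduce missed cleavages. Acidification slows reoxidation, so skip alkylation and turn off fixed carbamidomethylation. DTT's benefit is modest and not every lab sees it, so compare cysteine precursors and total proteins with and without it, with match-between-runs off.

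On day two, alternate the old and new methods across at least 12 cells each from one sort, half of each group with DTT. Judge by proteins quantified in at least 70% of cells, and check precision on the digest replicates. If wells dry noticeably during digestion, also test topping up with water, which costs little instrument time.

If the overall gain is under about 10%, keep your current method and start the study.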